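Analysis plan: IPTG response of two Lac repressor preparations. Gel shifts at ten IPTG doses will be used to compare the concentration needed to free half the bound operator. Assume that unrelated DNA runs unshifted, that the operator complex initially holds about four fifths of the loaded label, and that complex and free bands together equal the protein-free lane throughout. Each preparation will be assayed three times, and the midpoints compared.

Gel shift bands arise because DNA carrying a protein travels more slowly than naked DNA, while insoluble material stays at the well or is lost. That third fate causes trouble with proteins such as His-tagged Csa3, which precipitates with DNA at micromolar concentrations. Its ligand increases free probe even though the soluble complex persists, so the free band cannot be read as release.

Here the complex and free bands contain all the loaded label at every dose, and the shift is specific to the operator. Any increase in free DNA is therefore paid for by lost complex. The ordinary analysis applies, with no need for solubility tests or affinity measurements on spun samples.

We will subtract background and divide each free band by the protein-free lane's total. For each replicate, we will fit this fraction against log IPTG concentration with a sigmoidal curve and take the dose halfway between its plateaus. We will report the two preparations' midpoints and their ratio, with a confidence interval, as the comparison of operator release under these conditions.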